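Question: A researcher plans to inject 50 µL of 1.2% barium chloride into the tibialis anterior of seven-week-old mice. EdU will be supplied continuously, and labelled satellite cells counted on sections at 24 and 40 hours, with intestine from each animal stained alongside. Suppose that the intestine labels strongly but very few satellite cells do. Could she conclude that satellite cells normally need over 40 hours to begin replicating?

Model answer: The labelled intestine shows that EdU reached the circulation and that the stain works. However, the stimulus is a large dose of something lethal to nearby tissue. Such exposures can incapacitate the intended responders, whose silence is then mistaken for normal behaviour. Similarly, yeast that die, for unknown reasons, in pheromone plus sorbitol stop making reporters and appear to have shut down a pathway.

Here the responders are satellite cells, and she would overestimate their normal lag. A 50 µL injection causes massive loss by 18 hours and delays division relative to 10 µL. Later regeneration cannot vindicate it, because the difference fades.

She should use 10 µL, add uninjured controls, and count Pax7-positive cells at 18 and 48 hours. Since about half are lost even then, she should report absolute numbers with the labelled fraction and attribute the timing to survivors.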